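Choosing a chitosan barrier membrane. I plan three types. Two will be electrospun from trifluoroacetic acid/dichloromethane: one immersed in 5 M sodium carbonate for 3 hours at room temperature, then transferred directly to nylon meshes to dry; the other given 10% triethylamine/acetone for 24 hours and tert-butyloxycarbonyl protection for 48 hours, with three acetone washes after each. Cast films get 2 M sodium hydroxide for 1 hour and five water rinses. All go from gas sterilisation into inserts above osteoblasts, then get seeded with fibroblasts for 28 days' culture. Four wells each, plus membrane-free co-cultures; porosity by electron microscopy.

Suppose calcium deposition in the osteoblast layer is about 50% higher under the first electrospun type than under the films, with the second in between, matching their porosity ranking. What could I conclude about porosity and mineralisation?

My first thought is that more porous membranes pass more fibroblast signals, but I need to check what else follows that ranking. Alkaline neutralisation is straightforward for a dense film, which holds little liquid and rinses easily. An electrospun mat is a sponge, and the first type goes from concentrated sodium carbonate to drying with no rinse. The films get five water washes and the second mat gets acetone washes. Only the best performer keeps its treatment bath, and gas sterilisation will not remove the salt.

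Would there be enough to matter? Sodium carbonate saturates at roughly 2 M at room temperature, so the nominal 5 M bath would be a saturated slurry. If a mat retains just 10 µL, it carries roughly 20 µmol, giving 10–20 mM in 1–2 mL of medium. That is comparable to the bicarbonate buffer and far above the roughly 2 mM calcium. I would expect an alkaline pulse that could precipitate calcium carbonate and phosphate onto the osteoblasts and alter or injure them. Medium changes would remove dissolved salt, but deposits could persist and seed further mineral. That could readily account for a 50% difference, and a calcium assay would count it as mineralisation. Membrane-free co-cultures would not reveal it.

The second mat's intermediate result does not rescue the trend, because its protection step changes the chitosan's charge and wettability along with its structure.

I could not conclude that porosity promotes mineralisation, since carbonate carry-over is a likely contributor to the highest value. I would wash the first type in water until the rinse pH and conductivity return to baseline, then recheck its porosity, as salt crystals and swelling can alter it. I would also run each membrane over cell-free wells, measuring pH and deposited calcium, and check osteoblast markers. Attributing any remaining difference to porosity would require varying it within one membrane chemistry.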